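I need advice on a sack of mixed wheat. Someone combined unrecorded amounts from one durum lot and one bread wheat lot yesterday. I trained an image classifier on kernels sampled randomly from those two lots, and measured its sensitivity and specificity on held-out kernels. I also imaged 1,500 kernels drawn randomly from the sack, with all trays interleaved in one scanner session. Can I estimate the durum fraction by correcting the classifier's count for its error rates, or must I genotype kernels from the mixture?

The deciding question is whether each kind of kernel looks the same in the mixture as in your reference samples. Error-rate corrections go wrong when a different farm, harvest or instrument changes the measurements within each class, because the change is amplified and read as a different proportion. Confirmed identities from the new material are then needed.

Your references came from the two lots that went into the sack and were scanned alongside it. Only the proportions differ, so use the standard correction and skip the genotyping.

Treat durum as positive, and let f be the fraction of mixture kernels classified as durum. The estimate is (f + specificity − 1)/(sensitivity + specificity − 1).

Bootstrap both the held-out kernels and the mixture kernels to obtain a 95% interval. That is appropriate here because the remaining uncertainty comes from sampling. If the interval is too wide, image more kernels from all three sources together. Report the result as a fraction by kernel number, or convert it using mean kernel weights if you need a fraction by mass.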